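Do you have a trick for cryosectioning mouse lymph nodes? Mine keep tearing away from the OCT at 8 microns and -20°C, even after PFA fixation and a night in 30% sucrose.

The usual culprit is a film of sucrose or fat that keeps OCT from gripping the capsule. Trim the fat under a dissecting scope, then after sucrose, soak in 1:1 OCT and 30% sucrose for an hour or two. Blot gently, leave in pure OCT for 30 minutes, and freeze in fresh OCT in isopentane on dry ice.

For existing blocks, try these:

- Equilibrate for 30 minutes and cut slowly at 10 to 12 microns with a fresh blade.
- If the node shatters, warm to about -17°C. If it smears or bunches, cool to -25°C, which suits fatty or sucrose-rich tissue.
- If a clean gap still opens around it, thaw, blot and re-embed, which fixed nodes generally tolerate. For precious samples, use cryosection transfer tape.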